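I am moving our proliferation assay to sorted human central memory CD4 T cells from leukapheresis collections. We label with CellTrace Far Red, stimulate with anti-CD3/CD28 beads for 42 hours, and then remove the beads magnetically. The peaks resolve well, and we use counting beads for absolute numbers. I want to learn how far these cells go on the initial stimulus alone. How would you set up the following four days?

The standard choice is cytokine-free medium with IL-2 blockade, but deprivation can kill the cells before their division number levels off. In naïve cells, the remedy is to supply IL-2 while blocking both it and CD25. About 30 U/mL exceeds neutralization roughly threefold, yet improves survival without extending division. That evidence is from one laboratory, and memory cells may respond differently, so begin with a pilot.

1. Wash twice and count a starting sample.
2. Prepare the main wells with MQ1-17H12 anti-IL-2 at 5 µg/mL, basiliximab at 1 µg/mL, and recombinant human IL-2 at 31.6 U/mL.
3. Prepare comparison wells with only the antibodies and with only medium.
4. Each day, obtain the live count N_i in generation i. Compute C_i = N_i/2^i, using ΣC_i to follow survival and Σ(i × C_i)/ΣC_i to follow division.
5. Accept the dose if it improves late survival over antibodies alone, with matching division wherever counts permit comparison. Myc, which governs how long division lasts, should also decline similarly. Titrate IL-2 downward if division increases.

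Once the supplemented condition passes, its peak mean division number is your answer.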